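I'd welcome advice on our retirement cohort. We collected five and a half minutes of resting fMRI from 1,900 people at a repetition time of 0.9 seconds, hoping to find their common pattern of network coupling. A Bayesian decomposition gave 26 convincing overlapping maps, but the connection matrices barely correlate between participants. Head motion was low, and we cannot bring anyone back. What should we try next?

The usual response is to cut the number of networks so that there are fewer edges to estimate, but that packs even more distinct activity into each time course. Such mixing is probably already giving you spurious, person-specific edges.

Go upward instead, using stochastic PROFUMO with 100 and 150 modes. Your familiar networks should remain, with additional overlapping modes representing their constituents. Expect fewer strong edges and a large rise in agreement, even at your scan length.

Make sure you actually obtain those modes by counting the non-empty, non-artefactual maps in the group and in individuals. Classic PROFUMO sometimes keeps just 40 or so. A version change may be insufficient, so include the whole cohort, omit subject-level SVD reduction, and bring cortex and subcortex to about 5 mm FWHM smoothness.

Then estimate Tikhonov partial correlations among all usable modes, beginning at 0.01, apply atanh, and correlate the upper triangles between people. Some improvement could reflect the group prior, so repeat with time courses regressed without it and test whether split halves identify individuals. Choose between fits by cross-validated prediction of a trait outside your main question.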